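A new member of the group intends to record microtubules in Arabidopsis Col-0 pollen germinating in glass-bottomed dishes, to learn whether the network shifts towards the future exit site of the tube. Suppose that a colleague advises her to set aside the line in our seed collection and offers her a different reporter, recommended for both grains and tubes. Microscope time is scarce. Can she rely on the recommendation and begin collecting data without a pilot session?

No, she needs the pilot, since pollen markers perform differently in different laboratories. The reporter to recommend is LAT52::mCherry-MBD, a MAP4 microtubule-binding domain fusion that labels hydrated Col-0 grains and tubes in vitro. Tubulin fusions mostly give grains a featureless or feeble glow, even from native promoters in matching mutants. LAT52-driven mCherry-EB1 labels microtubules at neither stage.

1. **Gather two or three lines each of MBD and our existing marker.** A single line may be unrepresentative.
2. **View grains 10 to 30 minutes after wetting, and tubes at 2 hours.** Good labelling in tubes doesn't guarantee it in grains, and even MBD looks diffuse in dry pollen.
3. **Apply 1.5 μM oryzalin for 15 minutes, with a parallel DMSO control.** True microtubule filaments or comets should be lost only with the drug.
4. **Compare the preferred line with wild-type pollen, including by antibody staining.** This reveals any disturbance from the reporter. A homozygous line with moderate fluorescence is a workable choice.

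Keep our existing marker if it passes at both stages. Otherwise, collect the data with MBD.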